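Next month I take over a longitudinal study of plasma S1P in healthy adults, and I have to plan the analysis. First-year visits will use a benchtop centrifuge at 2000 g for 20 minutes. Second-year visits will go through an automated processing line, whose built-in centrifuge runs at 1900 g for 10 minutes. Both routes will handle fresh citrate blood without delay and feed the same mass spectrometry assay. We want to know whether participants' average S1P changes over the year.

I could simply subtract each person's first value from the second, but everyone changes protocol between visits. Using people as their own controls won't cancel that.

Nor can I assume that the shorter spin will read higher. In fresh citrate plasma from healthy people, 20 minutes at 2000 g gives slightly more S1P than a moderate 10-minute spin that gets rid of most platelets. The automated line could therefore create a small apparent decline. If it leaves many platelets, it could create a larger apparent rise. Experience is mixed between labs, so I need the answer for these two machines.

I'll begin while both are available. I'll draw several donors and send part of each person's blood down each route immediately. The plasma must come off at once, and I'll count its platelets before storing it at −80 °C. Then I'll assay each pair together, correcting both values for the 10% citrate dilution.

The counts decide the next move. If the line leaves many platelets, I'll add 10 minutes at 15,000 g for the separated plasma, ahead of freezing. This removes almost all of them, but its effect on S1P hasn't been established, so I'll repeat the pairs with it included. If the line leaves few, its setting stays, whether it reads above, below or level with the benchtop.

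From the final pairs I'll calculate:

factor = exp(mean(ln(automated/benchtop)))

Multiplying the first-year mean by that factor tells me what the line should report if nothing has changed in the participants. That is the figure to set against the second-year mean.

If I can't get time on both machines, I'll arrange for both visits to use one prompt, moderate spin and leave the values unconverted. My first action is to reserve a day for the split draws.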